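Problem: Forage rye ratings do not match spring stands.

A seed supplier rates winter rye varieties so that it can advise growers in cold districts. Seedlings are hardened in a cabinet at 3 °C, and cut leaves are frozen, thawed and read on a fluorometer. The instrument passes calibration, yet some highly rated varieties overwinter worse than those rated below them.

Hardening without frost may leave foliage unrepresentative of whole-plant hardiness. Repeat the assay on undamaged field leaves gathered near winter's end, after weeks of freezing.

From each curve, take VJ (relative variable fluorescence at 2 ms) and Mo (normalized initial slope). Compute trapping as Fo − Fo²/Fm. Multiply it by 1 − VJ for electron transport, or by VJ/Mo for reaction-center density. Rank on these only if all correlate negatively with dissipation, Fo²/Fm, across varieties. Otherwise, sample later.

This guidance comes from wheat and triticale, so verify it in rye against plant regrowth.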